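A microbiologist would naturally assume that bacteria grown from a ground-up lymph node had entered its immune tissue. Yet the sample includes the capsule and attached vessels, where bacteria also lodge, so entry is overestimated. Any method that pools a compartment with its surroundings mistakes arrival for entry.

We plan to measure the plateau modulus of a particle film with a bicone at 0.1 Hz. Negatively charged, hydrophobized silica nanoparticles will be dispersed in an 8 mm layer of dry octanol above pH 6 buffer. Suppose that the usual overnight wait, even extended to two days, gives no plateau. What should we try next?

The bicone also pools a region with its neighbourhood.

| Lymph node | Rheometer |
|---|---|
| Immune tissue | Interface |
| Bacteria in the capsule | Silica resting above |
| Inflated entry count | Inflated film modulus |

The supposed film could therefore be a growing sediment. Although the interface can repel negative particles, water entering the octanol probably clumps them so that they sink onto it.

Presaturating the oil is tempting, but supplies that water from the outset and may worsen matters. Instead, stand dispersions for two days in dry, partly wet and saturated oil, and dry oil over buffer, matching the cell's material and depth. Monitor haze and supernatant concentration. If water speeds settling, keep the oil dry initially and use only data preceding appreciable deposition. Before calling anything a film, look for lowered pendant drop tension relative to a particle-free blank.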